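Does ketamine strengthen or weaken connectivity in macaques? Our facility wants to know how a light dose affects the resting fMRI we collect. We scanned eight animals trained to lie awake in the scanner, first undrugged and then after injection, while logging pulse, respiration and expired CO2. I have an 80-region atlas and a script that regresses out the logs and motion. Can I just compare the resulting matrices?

That comparison alone cannot establish the direction. Ketamine can add spatially organised artefacts that your logs do not capture. In humans, tissue or physiological regression can yield mostly increases, while removing noise by spatial independent component analysis (ICA) yields mostly decreases. How closely macaques follow this is uncertain, so check in your own animals.

First see how far dosing shifted physiology and movement. Then run ICA per scan, judging maps, time courses and spectra by eye in both states, since a human-trained classifier may mislabel them.

Build four models, all with 24 motion terms: white matter plus cerebrospinal fluid, physiological terms, ICA noise, and ICA noise together with physiological terms. Apply the same 0.01 Hz high-pass to images and regressors. Under each, test the paired difference in atanh(r), correct for false discovery rate, and count rises, falls and shared connections.

Finally, supplement the tissue model with phase-randomised copies of the ICA and physiological regressors, each correlating with its source below 0.1 in magnitude. If increases persist, regressor count does not explain a reversal.

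Prefer the combined model if the disturbance is substantial, but publish all four, because ICA can overclean.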